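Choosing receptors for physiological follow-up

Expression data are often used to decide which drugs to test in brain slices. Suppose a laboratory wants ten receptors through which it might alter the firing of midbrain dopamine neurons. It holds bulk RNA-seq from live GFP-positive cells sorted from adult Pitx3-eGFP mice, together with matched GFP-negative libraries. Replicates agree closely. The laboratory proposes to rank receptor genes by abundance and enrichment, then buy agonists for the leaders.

The ranking depends on which cells supplied the RNA. Pitx3 is also expressed by mostly medial neurons with little Slc6a3 (Dat), only about half of which express Th. Adult dissociation and sorting can turn this small minority, roughly a tenth, into a majority. A leading receptor could consequently belong to glutamatergic or GABAergic cells, and replicates would share the error.

Rebuild the reference before ranking. Index-sort and sequence individual GFP-positive cells, identify clusters co-expressing Th, Slc18a2 and Slc6a3, and sum their counts within each animal. Keep Dat-low clusters separate, noting that some are Th-positive. Alternatively, sort for both GFP and a Dat-Cre-driven red reporter, verifying purity in individual cells.

Next, count GFP, TH and Slc6a3 in age-matched sections that span the midbrain and its midline. For each group, relative recovery is [s/(1−s)]/[t/(1−t)], where s and t are its sorted and tissue fractions. This must be measured locally because its size is poorly established. When combining dopamine subtypes, weight their profiles by tissue abundance.

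Choose agonists from this new ranking. The original libraries describe sorted Pitx3-expressing neurons.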